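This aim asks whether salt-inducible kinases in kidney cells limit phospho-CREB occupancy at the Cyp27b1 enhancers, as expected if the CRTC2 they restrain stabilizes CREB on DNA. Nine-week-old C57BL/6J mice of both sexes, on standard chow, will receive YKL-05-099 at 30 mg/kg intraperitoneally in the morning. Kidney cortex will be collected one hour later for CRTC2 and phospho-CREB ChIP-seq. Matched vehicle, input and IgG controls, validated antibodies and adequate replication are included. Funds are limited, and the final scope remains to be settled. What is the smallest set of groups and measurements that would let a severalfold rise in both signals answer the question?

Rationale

A severalfold rise in both signals would show that the drug changes these enhancers, but attributing that to kinases in kidney cells depends on what else the injection does. Cortex is a mixture of cell types, although the enhancers are active chiefly in proximal tubule, so other cells should mostly dilute the signal. Composition cannot shift much in an hour, and matched vehicle animals cover handling, sex and time of day.

YKL-05-099 also inhibits kinases outside the SIK family, including several tyrosine kinases. CRTC2 recruitment is, however, the direct expected consequence of SIK inhibition, and those other targets offer no equally short route to it. That limitation belongs in the wording of the conclusion and does not justify a second compound or a knockout colony.

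More consequential is that an intraperitoneal dose reaches the whole mouse, including bone and parathyroid glands. If it raises parathyroid hormone, directly or by disturbing calcium or phosphate, renal PKA would phosphorylate CREB and inhibit SIKs within minutes. Both signals could then rise severalfold without the drug acting in the kidney at all. Such a surge is only a possibility, but vehicle, input and IgG cannot exclude it, and the hormone clears quickly enough that terminal blood alone could miss it.

The phospho-CREB signal is also an imperfect proxy for occupancy, since it rises when CREB already on DNA becomes phosphorylated. Stabilization predicts more CREB protein at the enhancers, which can be tested without further sequencing.

The scope will therefore remain two sex-balanced groups, vehicle and drug, with the planned ChIP-seq and two small additions from the same animals. Plasma parathyroid hormone will be measured at about fifteen minutes and at collection, and total CREB by enhancer ChIP-qPCR on reserved chromatin. Increased binding with flat or falling hormone would support restraint by renal SIKs with reasonable confidence, whereas a hormone rise would leave the site of action unresolved.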